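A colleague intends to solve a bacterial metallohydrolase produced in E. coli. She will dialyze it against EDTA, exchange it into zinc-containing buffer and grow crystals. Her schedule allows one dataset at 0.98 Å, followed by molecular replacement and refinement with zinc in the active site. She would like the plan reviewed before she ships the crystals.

Most people would place the added zinc and take an anomalous peak as confirmation. Manganese gives a peak at that wavelength too, and EDTA is no guarantee. Trypanosoma brucei acidic leucine aminopeptidase can emerge from such a preparation with another metal, most likely manganese, so her enzyme deserves a check.

The essential addition is an X-ray fluorescence spectrum of the crystal, plus one of a loop of surrounding liquid, both excited at 0.98 Å. Zinc appears at 8.64 keV and manganese at 5.90 keV. Her plan stands if zinc is above the blank, no other transition metal shows, and the site has a strong anomalous peak and appropriate geometry.

Any other outcome calls for a second dataset from that crystal at 1.305 Å, beyond the zinc edge. She should keep Friedel mates separate and compare anomalous maps made with refined phases at a common resolution. At comparable quality, zinc shrinks about fivefold and manganese grows by about half. Growth is not unique to manganese, so she must read it alongside the spectrum.

I recommend approval with the spectra added and the second wavelength held in reserve.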